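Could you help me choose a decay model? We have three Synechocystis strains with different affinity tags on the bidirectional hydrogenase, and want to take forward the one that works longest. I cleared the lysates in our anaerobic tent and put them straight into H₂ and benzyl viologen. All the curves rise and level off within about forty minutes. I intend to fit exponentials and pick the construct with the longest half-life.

A viologen trace from crude extract records dye reduction minus reoxidation, and it can flatten early because of the extract, even under anoxic conditions. Your half-lives might therefore say little about the tags. Repeat the measurements after desalting and adding thiol, which can extend activity to hours.

In the tent, equilibrate a 5 mL desalting column with 25 mL of anoxic 50 mM phosphate, pH 6.8, plus 10% glycerol. Run 0.5 mL of lysate through, eluting in about 2.5 mL. Quantify protein and bring it to 0.5 mg/mL with 2.5 mM fresh reduced glutathione. Dilute elevenfold into H₂-equilibrated buffer at 30°C, with 1 mM final viologen, and monitor 545 nm for 200 minutes, staying on scale.

Compare constructs across independent preparations by dividing the blank-corrected 120–150 minute rate by the steepest 30-minute rate. Report the first half hour too, to expose lags.

The benefit varies between preparations, so include untreated and desalted-only aliquots. Run thiol-only and hydrogenase-free blanks, and test hydrogenase-free extract on prereduced dye before attributing any remaining decline to inactivation.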